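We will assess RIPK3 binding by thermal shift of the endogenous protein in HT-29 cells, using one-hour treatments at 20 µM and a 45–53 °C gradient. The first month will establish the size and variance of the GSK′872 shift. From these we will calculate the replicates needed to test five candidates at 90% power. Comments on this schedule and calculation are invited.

The calculation assumes that the interaction always brings a measurable aftereffect. Where it doesn't, real positives score as blanks, however consistently. Replicate plates can all lack plaques, for example, because a phage that multiplies in a bacterium cannot spread through agar. Here the aftereffect is heat stabilization, and you risk losing a month and then rejecting true binders.

Expect no effect size to work from. Although GSK′872 inhibits purified RIPK3, its cellular curve coincides with vehicle, for unknown reasons. Spend the first month on recombinant human kinase domain instead. Estimate variance from dye-based melts with 30 µM GSK′872, titrate the candidates threefold from 30 µM, and reserve time for confirmation in a kinase assay.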